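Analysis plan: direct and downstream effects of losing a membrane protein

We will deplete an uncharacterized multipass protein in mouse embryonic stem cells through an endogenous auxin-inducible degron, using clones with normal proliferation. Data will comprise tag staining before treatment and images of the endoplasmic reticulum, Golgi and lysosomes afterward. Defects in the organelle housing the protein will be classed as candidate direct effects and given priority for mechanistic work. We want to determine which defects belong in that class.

Location will be assessed before any defect is classified, because a wrong assignment would misdirect the follow-up. Normal proliferation will not count as evidence of correct targeting. A putative Toxoplasma transporter appears misplaced in a healthy degron line, although the same terminus tolerates small tags. Its cause and applicability to mouse cells are not established, so we will test our fusion.

A separate small-epitope knock-in will be imaged beside untreated degron cells at matched cell-cycle and differentiation stages. Images will include organelle markers and long exposures for faint pools.

Depletion data will be accepted given normal untreated growth and shape, efficient degradation, rescue by a degron-free copy and agreement with an independent knockdown. A difference in location will not itself exclude a clone.

If the lines agree, classification will use their common location, with a shared artefact noted as possible. If they differ, we will check another tag position where doubt persists, and classify the validated defects using the small tag's location as the provisional reference.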